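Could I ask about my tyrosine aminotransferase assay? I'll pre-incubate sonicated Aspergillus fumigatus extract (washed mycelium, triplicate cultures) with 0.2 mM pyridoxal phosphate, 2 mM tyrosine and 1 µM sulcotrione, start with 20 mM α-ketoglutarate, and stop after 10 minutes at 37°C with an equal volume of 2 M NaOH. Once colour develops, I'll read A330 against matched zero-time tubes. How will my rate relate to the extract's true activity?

Let me follow the product through. The enzyme converts tyrosine to 4-hydroxyphenylpyruvate, and the NaOH both stops the reaction and lets that product oxidise to 4-hydroxybenzaldehyde, which absorbs strongly near 330 nm. The extract could otherwise consume the product through hydroxyphenylpyruvate dioxygenase, but sulcotrione is a potent inhibitor of that enzyme, so it should accumulate.

Could anything else give you that absorbance? Pyridoxal phosphate, tyrosine and the extract will contribute some background in alkali, but your zero-time tubes contain the same amounts and get the same colour development. Anything formed during pre-incubation is subtracted too, and washing the mycelium removes most medium components and secreted pigment. To fool you, something would have to build up specifically during those ten minutes.

Pyridoxal phosphate can transaminate amino acids without an enzyme, so that is the obvious candidate. Taking an extinction coefficient of roughly 20,000 per molar per centimetre and your twofold dilution, an absorbance rise of 0.2 in a 1 cm cell means about 20 µM product in the reaction. That is equivalent to a tenth of your cofactor reacting in ten minutes. The uncatalysed chemistry is far too slow for that at 37°C and near-neutral pH, as it generally needs heat or added metal ions to run quickly. Leftover metabolites in the extract will also be dilute beside the substrates you add. I don't see either making an appreciable difference.

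So subtract the zero-time reading, convert it to concentration, multiply by two for the NaOH and by the reaction volume, then divide by ten minutes and the milligrams of protein. With an amount of extract in the usual linear range, your rate should closely match its true tyrosine aminotransferase activity under these assay conditions.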